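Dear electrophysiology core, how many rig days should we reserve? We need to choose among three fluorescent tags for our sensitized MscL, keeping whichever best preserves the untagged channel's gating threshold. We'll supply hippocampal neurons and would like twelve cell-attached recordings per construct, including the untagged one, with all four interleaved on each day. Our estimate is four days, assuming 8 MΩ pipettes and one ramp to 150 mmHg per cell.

Culture age often confounds a booking spread over several days, but your interleaving takes care of that.

The estimate does depend on a first pull being representative. When a load is initially shared with a surrounding framework, the opening measurement may mostly describe that framework, which is the same in every group. This is especially risky when similarity counts as success.

In your neurons, the cytoskeleton probably holds back the early stretch. A tag that abolished sensitization could thus match the untagged channel and be approved. Early cycles often produce partial responses that scarcely distinguish sensitized MscL from wild type, and the difference appears only once repetition yields full responses. That evidence concerns one mutant, but it is just the distinction you need.

Please book one pilot day first. We'll run about ten ramps per patch with recovery between them, and classify sweeps blind to construct and pressure. Small bursts will count as partial, and larger, cleaner currents with sharp closure as full. We'll then set the booking from the time per patch and the fraction that convert. If two thirds did, for example, you would need eighteen patches per construct. Your twelve should each supply several full responses, with no partial thresholds used to fill gaps.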